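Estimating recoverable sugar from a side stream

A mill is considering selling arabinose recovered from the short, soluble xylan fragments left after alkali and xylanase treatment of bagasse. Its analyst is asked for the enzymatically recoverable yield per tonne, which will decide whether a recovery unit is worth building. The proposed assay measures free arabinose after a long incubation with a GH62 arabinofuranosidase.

A long incubation does not guarantee complete release. In fragments of this kind, single arabinoses on side-by-side xyloses survive a day with at least one GH62, while a GH51 is known that liberates them along with the isolated ones. A yield based on GH62 alone could thus make a worthwhile unit look unprofitable.

Assay the two families in parallel. Hold one aliquot with 2 μM GH62, another with 2 μM GH51 and a third with buffer for 24 h at 21 °C. For each enzyme, calculate yield = (arabinose in digest − arabinose in buffer control) ÷ mass of bagasse represented by the aliquot.

Reports from different laboratories conflict, which makes reference substrates part of the assay. Put a mixture of defined fragments with lone and side-by-side arabinoses through the same treatments, and see which starting peaks each enzyme removes. If the mill's stream will retain esters or long chains, where the pattern has not been established, repeat the check on similar material.

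Cost the unit on the yield from an enzyme that clears both references, and specify that enzyme for the process.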